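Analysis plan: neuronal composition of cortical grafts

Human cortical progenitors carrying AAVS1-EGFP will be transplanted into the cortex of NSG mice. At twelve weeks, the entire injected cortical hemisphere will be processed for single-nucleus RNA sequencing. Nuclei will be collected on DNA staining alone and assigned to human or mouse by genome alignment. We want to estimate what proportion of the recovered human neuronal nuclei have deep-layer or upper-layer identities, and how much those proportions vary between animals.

The standard mixed-species analysis applies. Graft neurons are missed when green fluorescence determines which cells are studied, because some human neurons in cortical grafts of this kind have little or no EGFP, an observation drawn from histology with no cell tallies. In this design, collection depends on DNA staining and human identity comes from sequence. A nucleus is included on the same terms whether its reporter is active, was never expressed or has shut down.

The analysis will proceed as follows.

1. Reads will be aligned to a combined human and mouse reference. Intronic reads will be counted, since much nuclear RNA is unspliced.
2. Empty droplets and low-quality nuclei will be removed under the same rules for all animals.
3. Each nucleus will be assigned to a species from its share of uniquely mapped transcripts. Barcodes with substantial contributions from both species will be discarded.
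4. Human nuclei will pass through routine ambient RNA correction and doublet removal, followed by normalization and clustering.
5. Clusters will be annotated against a developing human cortex reference, separating neurons from progenitors and glia.
6. Neurons will be classed as deep-layer, upper-layer or other using reference mapping and marker panels. These will include BCL11B and TBR1 for deep layers, and CUX2 and SATB2 for upper layers.
7. For each animal, the count in each class will be divided by the total number of human neuronal nuclei passing quality control.
8. Proportions will be summarized with the animal as the unit of replication, showing individual values, the mean and a 95% confidence interval.

All human neuronal nuclei that pass quality control will enter the analysis, and the proportions will be reported as the composition of the recovered graft neurons.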